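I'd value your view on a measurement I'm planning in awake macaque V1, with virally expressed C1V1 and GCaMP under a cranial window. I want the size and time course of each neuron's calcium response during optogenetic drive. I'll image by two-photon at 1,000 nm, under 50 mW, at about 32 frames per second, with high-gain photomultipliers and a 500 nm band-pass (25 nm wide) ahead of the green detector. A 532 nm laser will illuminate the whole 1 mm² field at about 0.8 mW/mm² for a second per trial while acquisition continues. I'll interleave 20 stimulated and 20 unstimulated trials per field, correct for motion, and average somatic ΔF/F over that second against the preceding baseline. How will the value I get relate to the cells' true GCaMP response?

A two-photon microscope has no detection pinhole. The photomultiplier counts whatever light reaches it, and the software assigns that light to the pixel being scanned. Any 532 nm light returning from the whole field during stimulation is therefore credited to the soma under the beam.

Your filter passes about 488–513 nm, so the laser is nominally blocked, but is it blocked enough? Roughly, 0.8 mW is 2 × 10¹⁵ photons per second. If a few percent scatter back into the collection path, and the filter attenuates by a good factor of a million, some 10⁷–10⁸ per second remain. That is comparable to the GCaMP photon rate from a soma, especially through such a narrow band-pass. Blocking could also be poorer only 20 nm from the filter's edge.

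So I'd expect your value to overestimate the true response, possibly by a lot, with an apparent response even in cells that weren't driven. The leak will add a step that starts and stops with the laser, distorting the slower calcium rise and inflating ΔF/F most in dim cells. If it overloads the detector, you could instead get clipped or blank frames. The baseline and unstimulated trials contain no green laser light, so they can't remove it, and averaging 20 trials preserves it.

I'd pulse the laser during scanner flyback or between frames, gate the photomultipliers if possible, and use only data acquired while it is off. C1V1 closes slowly enough for rapid pulses to sustain drive, though you may need to adjust peak power. First, record with the 532 nm laser on and the imaging beam shuttered, which will give the actual size of the leak. Then repeat that with the gated sequence to confirm that the pixels you analyse stay at the dark level.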